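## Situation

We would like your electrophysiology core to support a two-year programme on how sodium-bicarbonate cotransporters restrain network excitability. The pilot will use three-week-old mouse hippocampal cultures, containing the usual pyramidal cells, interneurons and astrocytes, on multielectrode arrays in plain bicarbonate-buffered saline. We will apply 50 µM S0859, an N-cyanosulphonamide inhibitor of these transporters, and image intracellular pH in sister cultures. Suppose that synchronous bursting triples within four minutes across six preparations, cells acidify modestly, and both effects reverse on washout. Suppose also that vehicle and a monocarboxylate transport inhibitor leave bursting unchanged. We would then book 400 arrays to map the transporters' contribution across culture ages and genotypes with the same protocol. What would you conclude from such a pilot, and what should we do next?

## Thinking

The tempting reading is that blocking bicarbonate transport acidifies cells and releases bursting. Six preparations and a clean washout make me comfortable that the drug does something reversible, and they argue against drift or cell death. The vehicle result disposes of solvent and handling. I know S0859 can also inhibit monocarboxylate transporters, but that control makes lactate transport a poor explanation.

What nobody has measured is whether the bursting comes through the cotransporters at all. The pH change suggests that the drug reaches them, but a second target could produce the firing, and washout would reverse both. The direction bothers me, too, because modest intracellular acidification usually dampens excitability. Increased firing can itself acidify neurons, so even the imaging is ambiguous.

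Could the intended mechanism still work? Reduced astrocytic bicarbonate uptake could leave the extracellular space more alkaline and favour NMDA receptor activity. That is plausible in tissue, but less persuasive in a thin culture beneath a large buffered bath. Lower neuronal bicarbonate should, if anything, make GABA responses more hyperpolarising.

If I suppose a second target, the simplest is the GABA-A receptor. These mature cultures contain interneurons, and rapid, reversible synchronous bursting is just what disinhibition produces. A fairly lipophilic compound at 50 µM, with no protein to bind it, has ample opportunity to block a channel. I don't know that S0859 does this, but I find an off-target action somewhat more likely than the proposed account. Across 400 arrays, we might then map the maturation of inhibition and label it transporter function.

I would conclude only that S0859 reversibly increases bursting, and hold the booking. First I would record GABA-evoked currents in outside-out patches from these neurons before, during and after 50 µM drug, in bicarbonate-free HEPES with strongly buffered pipette solution. Suppression there would show direct receptor block and rule out this protocol. If the currents are spared, I would release the arrays once knockdown of the relevant transporters is shown to blunt the drug's effect on bursting.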